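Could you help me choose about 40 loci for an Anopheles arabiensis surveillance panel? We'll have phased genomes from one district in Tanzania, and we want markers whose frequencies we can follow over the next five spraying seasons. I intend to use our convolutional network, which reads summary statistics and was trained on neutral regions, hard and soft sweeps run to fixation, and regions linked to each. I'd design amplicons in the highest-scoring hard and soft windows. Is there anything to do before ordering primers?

A panel picked that way could omit the very alleles you want to follow, those still rising. In simulated Anopheles populations, networks trained like yours miss most partial hard sweeps, even perfectly centered ones. They seldom call them soft and usually call them linked, which your filter would discard. Perhaps such sweeps look like the flanks of finished ones, or perhaps the linked classes absorb anything unfamiliar. The work is the same in either case.

1. Test your network first, since groups have had differing results here. Under the district population's inferred history, simulate a few hundred centered hard sweeps at each final frequency of 0.3, 0.6 and 0.9. Add completed sweeps and neutral windows, and tabulate the calls. If the partial sweeps are reliably called hard, keep your network and go to step 5.

2. Otherwise, add four classes: partial hard, partial soft and a linked class for each. This is the change that counts, and it can take you from missing most partial hard sweeps to finding most. Generate 2,000 simulations for each of the nine classes, using your missing-site masks and mispolarization rate. Draw final partial frequencies from 0.20 to 0.99 and soft starting frequencies up to 0.20.

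3. Use 11 subwindows, with selection in the middle one or, for linked classes, a random flanking one. Add iHS and SAFE summaries to your statistics, normalize each across subwindows, put related ones side by side, and train.

4. Compare the networks on held-out simulations. Switch if detection improves with little increase in false positives or loss on the original classes.

5. Scan the genomes. Partial hard sweeps are harder to pinpoint than completed ones, so allow several amplicons across each region. Some partial soft sweeps will still pass as neutral, so include established resistance markers regardless of their calls.

Then order primers for the strongest regions, giving priority to those whose candidate variants are still segregating.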